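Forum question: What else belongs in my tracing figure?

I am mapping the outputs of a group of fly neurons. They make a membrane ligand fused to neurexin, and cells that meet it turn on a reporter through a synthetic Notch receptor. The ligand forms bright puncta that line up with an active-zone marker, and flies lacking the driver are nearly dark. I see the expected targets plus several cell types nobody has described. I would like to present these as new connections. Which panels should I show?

Best answer: Your only evidence that the labeling is synaptic is where the ligand stains. Neurexin fusions can give beautiful puncta and still light up non-partners, most likely because some ligand remains on other membranes. Dark driverless flies show only that the signal needs ligand.

The missing panel is a test on cells you know are unconnected. Drive the ligand in one olfactory receptor neuron class, confine the receptor to projection neurons covering many glomeruli, and use a membrane reporter. Count labeled uniglomerular cells whose dendrites lie in the wrong glomerulus, keeping multiglomerular cells apart. If that count exceeds the driverless background, drop the ligand.

Include neuronal synaptobrevin and syndecan fusions, paired with a receptor bearing neuroligin's intracellular domain, since these are the best bets for selective labeling. Don't dismiss syndecan for showing up along axons, because it can trace selectively anyway.

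Then remap your circuit with whichever ligands pass. Labs disagree about these tools and the evidence covers few glomeruli, so check known non-partners there too. Call surviving cell types candidates until electron microscopy or paired recordings confirm them.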